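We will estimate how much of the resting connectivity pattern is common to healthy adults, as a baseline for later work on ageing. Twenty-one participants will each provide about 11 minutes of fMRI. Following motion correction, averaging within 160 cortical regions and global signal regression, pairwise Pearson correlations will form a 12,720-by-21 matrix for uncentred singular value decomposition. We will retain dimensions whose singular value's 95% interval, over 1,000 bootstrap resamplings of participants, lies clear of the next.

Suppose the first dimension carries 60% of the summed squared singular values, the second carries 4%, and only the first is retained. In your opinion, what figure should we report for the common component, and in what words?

An uncentred singular value decomposition finds the pattern of connections that accounts for the most summed squared correlation across participants. Because the group mean has not been subtracted, a pattern that everyone shares appears as the first dimension and closely resembles the average connectivity map. Individual differences and measurement noise fall mostly into the remaining dimensions.

Could the procedure produce such a dominant dimension with no shared anatomy at all? With 12,720 connections and 21 unrelated participants of similar overall magnitude, each dimension would carry roughly one twenty-first of the total, or about 5%. Dependence among connections would raise the largest somewhat. Bootstrapping also duplicates people, but someone drawn three or four times gives a dimension of only roughly 15 to 20%, and the 60% comes from the original sample anyway. A uniform positive offset in the correlations could dominate an uncentred analysis, but global signal regression leaves them centred near zero. None of these comes close to explaining 60% against 4%, so the first dimension reflects real agreement about which regions are coupled.

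The figure to report is therefore about 60%, and suitable wording would be: "A single connectivity pattern common to 21 healthy adults accounted for 60% of the summed squared correlations among 160 cortical regions, after global signal regression. The next dimension accounted for 4%, and only the first met our bootstrap criterion for retention."

Use "summed squared correlations" because the first dimension mainly describes what people have in common, whereas "variance between participants" would imply that it describes how they differ. The other 40% combines individual features with the noise of an 11-minute scan. With the same scan length and processing, this is a reasonable baseline for the ageing work.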